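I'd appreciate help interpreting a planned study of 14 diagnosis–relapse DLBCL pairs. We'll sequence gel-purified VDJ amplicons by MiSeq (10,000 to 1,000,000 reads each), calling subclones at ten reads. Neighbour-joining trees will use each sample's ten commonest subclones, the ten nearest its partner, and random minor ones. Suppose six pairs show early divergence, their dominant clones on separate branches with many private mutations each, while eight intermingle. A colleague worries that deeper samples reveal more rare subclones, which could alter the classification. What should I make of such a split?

Your colleague is right that depth changes what you detect. Ten reads represents 0.1% of a 10,000-read sample but 0.001% of a million-read sample, so deeper libraries will yield more rare subclones, along with more PCR and sequencing errors that pass the threshold. That would seriously affect a comparison of subclone counts. It can also change the random minor sequences and the ten nearest the partner, since a deeper search has more chances to find a close relative.

To change your classification, though, depth would have to alter the relationship between the dominant clones. Even at 10,000 reads, a subclone at 1% is represented about a hundred times, so the dominant sequences and their mutations are already well established. Further reads will not remove the many private mutations separating two dominant clones, nor create them between closely related ones. Error-derived variants mostly sit a base or two from their parent and add twigs to existing branches. Your trees also use a limited selection of sequences, which restrains the influence of deeper samples.

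A deep diagnostic sample might uncover a rare relapse-like subclone that a shallow one misses. That would be informative about the origin of the relapse, but it would leave the dominant clones just as divergent. It could blur a borderline tree, but is unlikely to manufacture six clearly separated pairs.

I would read the split as real evidence for two patterns of relapse, provided each pair shares its VDJ rearrangement. In six, the relapse arose from a lineage that branched early from a common precursor, while in eight it arose from the dominant diagnostic population or a close relative. Subsampling everything to 10,000 reads and rebuilding the trees is an easy way to answer your colleague, and I would expect the assignments to hold.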